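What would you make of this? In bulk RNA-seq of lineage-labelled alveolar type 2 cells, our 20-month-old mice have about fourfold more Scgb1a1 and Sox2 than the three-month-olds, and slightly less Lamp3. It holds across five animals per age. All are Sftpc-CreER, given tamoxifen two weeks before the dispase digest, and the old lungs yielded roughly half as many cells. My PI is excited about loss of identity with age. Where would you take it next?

My best bet is that the old samples contain a larger share of airway cells. Club cells express so much Scgb1a1 that a small admixture could give you fourfold, and Sox2 would come with them. Halving the AT2 yield makes any carryover count for more, and an age-dependent digest would reproduce across all five mice.

Those cells could be sorting contaminants or doublets, helped into the gate by the autofluorescence of old lung. They could also be properly labelled, since Sftpc-CreER marks bronchioalveolar stem cells that already express Scgb1a1. AT2 cells acquiring airway genes would be my third choice.

Start with the data you have. Look at Scgb3a2, Cyp2f2 and the ciliated marker Foxj1 in each animal, along with absolute Scgb1a1 abundance. A whole club programme rising in proportion suggests extra cells, and ciliated genes make carryover especially likely. Check Sftpc, Abca3 and Etv5 too, because a small Lamp3 drop means little alone, and Krt8 and Cldn4 for the transitional state that stressed AT2 cells more usually enter.

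The deciding experiment is to stain sections from three to five mice per age for the lineage label, pro-SPC, SCGB1A1 and SOX2, using the same tamoxifen schedule. Score several hundred labelled cells per mouse, keeping duct junctions separate from distal alveoli. Trust nuclear SOX2 or RNAscope over SCGB1A1 protein, which is secreted. Include an old mouse without tamoxifen, since leaky recombination has had 20 months to accumulate.

If labelled cells look normal, re-sort with strict singlet gates, an empty channel for autofluorescence, and EpCAM and LysoTracker selection, excluding CD24-high airway cells, then check by qPCR. If double positives cluster at junctions, follow up the bronchioalveolar population. If labelled cells deep in old alveoli express SOX2, your PI has a case, and single-cell RNA-seq and organoid assays become worth the money.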